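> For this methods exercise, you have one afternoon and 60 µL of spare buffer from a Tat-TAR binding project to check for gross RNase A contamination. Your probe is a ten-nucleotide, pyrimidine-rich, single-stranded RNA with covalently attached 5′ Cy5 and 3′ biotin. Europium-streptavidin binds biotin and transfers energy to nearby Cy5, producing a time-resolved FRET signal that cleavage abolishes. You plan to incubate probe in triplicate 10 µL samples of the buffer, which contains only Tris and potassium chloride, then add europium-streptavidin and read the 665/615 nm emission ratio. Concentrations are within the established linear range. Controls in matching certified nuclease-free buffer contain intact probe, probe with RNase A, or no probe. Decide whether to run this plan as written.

For this check to work, contaminating RNase A must be able to cut the probe in the buffer being tested. The enzyme cleaves single-stranded RNA after pyrimidines and needs no divalent metal, so the substrate and a Tris and potassium chloride buffer are suitable. Salt and pH affect its rate, but the RNase A control in matching buffer will show whether cleavage is detectable within the incubation.

The origin of the buffer raises the possibility of interference. Tat is strongly basic and could bind or protect an RNA probe, while TAR could compete as a substrate. Neither is present, however, because the sample contains only Tris and potassium chloride. The same fact removes concern about free biotin blocking streptavidin or a chelator stripping europium.

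A low signal might also reflect poor energy transfer across the intact probe, or nuclease introduced with the detection reagent. Either would affect the intact-probe control too and shrink its separation from the digested control, so it would not be mistaken for contamination peculiar to the sample. The no-probe wells establish the europium background at 665 nm. Streptavidin might shield such a short RNA from cleavage, but it is added after the incubation, when the enzyme has already had access. A cut anywhere between the labels then leaves Cy5 untethered from the donor.

The practical limits are also met. Triplicates consume 30 µL, leaving half the buffer, and incubation and reading fit comfortably into an afternoon. Concentrations lie in the established linear range, so substantial cleavage should give a substantial fall in the ratio. Trace activity could escape detection, and a positive result would not distinguish RNase A from other ribonucleases, but neither limit defeats a screen for gross contamination.

No objection survives that warrants a change, and the assay is very likely to give a usable answer. A ratio near the intact control will argue against gross contamination, while a clear fall toward the digested control will indicate nuclease activity. The plan should be run as written.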